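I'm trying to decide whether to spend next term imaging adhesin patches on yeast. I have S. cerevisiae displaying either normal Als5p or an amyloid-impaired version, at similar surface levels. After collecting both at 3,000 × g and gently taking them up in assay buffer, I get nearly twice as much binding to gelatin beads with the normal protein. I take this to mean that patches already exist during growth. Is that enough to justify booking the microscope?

Hold the booking until you have compared cells taken straight from their flasks. Collecting and resuspending Als5p cells once can itself lift binding by something approaching twofold. An amyloid-impaired mutant should not respond to that force, so your preparation could have created most of the gap.

First, regrow both strains in synthetic medium buffered at pH 5.5, so that no exchange is needed. You can use 50 mM MOPS, although MES is the better buffer there. Prepare at least two cultures per strain, measure density on samples you then discard, and match densities by gentle dilution in that medium.

Next, swirl each culture lightly and divide it three ways. Leave U alone. Spin S as usual and resuspend it in its own medium. Treat V like S, then vortex it at 2,500 rpm for one minute.

Slowly dispense triplicate 1 mL portions and add roughly one bead for every ten cells. Give all tubes eight minutes at 170 rpm, since prolonged shaking is itself activating. Pull down the beads with a magnet, wash gently once, and incubate in 1 M NaOH for twenty minutes. Take out the beads and turn OD600 into cell counts using your own standard curve. Aggregated cells contribute to this number.

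Base your decision on U for the normal protein divided by U for the mutant. If the gap persists, looking for patches during growth is reasonable, although binding alone does not prove they exist. If it appears only in S and V, your evidence points to activation by handling. Expect S/U and V/U to stay near one for the mutant.

Do not rescale your old numbers or rely on resting the cells. Evidence for the size of the pelleting effect is limited, and recovery with rest is unproven. Keep any imaging samples out of the centrifuge too.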